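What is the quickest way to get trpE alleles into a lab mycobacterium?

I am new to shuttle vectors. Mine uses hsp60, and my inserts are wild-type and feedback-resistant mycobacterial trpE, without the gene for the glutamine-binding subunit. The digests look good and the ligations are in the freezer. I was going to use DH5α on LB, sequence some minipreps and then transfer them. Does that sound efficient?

The hsp60 promoter is already on in E. coli, so DH5α has to survive your enzyme. You could get the wild type easily and no correct resistant clones, however many you pick. Don't trust LB or the omitted subunit to prevent that.

Desalt the mutant ligations, electroporate most of each straight into your mycobacterium, and plate everything. Check colonies with vector-to-insert PCR, then sequence amplified promoter and full-length insert. Rescuing plasmids into E. coli brings the problem back. Evidence is limited, so try the leftovers in DH5α beside the wild type if you want to check.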